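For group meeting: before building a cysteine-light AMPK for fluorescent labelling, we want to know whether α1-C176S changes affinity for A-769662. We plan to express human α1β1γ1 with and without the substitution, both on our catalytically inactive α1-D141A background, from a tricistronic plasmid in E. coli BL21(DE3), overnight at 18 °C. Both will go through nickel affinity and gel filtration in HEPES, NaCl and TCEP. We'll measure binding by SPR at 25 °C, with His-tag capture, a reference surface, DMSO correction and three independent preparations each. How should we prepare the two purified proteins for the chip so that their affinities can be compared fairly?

We should work out what state these complexes will be in when they leave the cells. A-769662 binds between the α kinase domain and the β1 carbohydrate-binding module, and phosphorylation of β1 Ser108 strengthens that interaction. With active enzymes, we might worry that C176S changed autophosphorylation and so changed affinity indirectly. But both of ours carry D141A, and E. coli supplies no upstream AMPK kinase. Both should emerge unphosphorylated at Ser108 and the activation loop, leaving nothing for a phosphatase to equalise.

Should we phosphorylate them anyway? CaMKK2 would modify the activation-loop threonine, but our inactive complexes could not then phosphorylate their own Ser108. Cys176 also lies just two residues from that threonine, so treatment could introduce unequal occupancy into a pair that started matched. The cost of leaving them alone is weaker binding, and a result that strictly describes unphosphorylated AMPK. That still tests whether the substitution itself disturbs the site.

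Oxidation could separate the pair, since only one retains Cys176, but TCEP is present throughout purification and can stay in the running buffer. As for passengers from the cells or column, gel filtration removes imidazole, free nucleotide, aggregates and loose subunits. Any AMP retained on γ1 should be similar between constructs with identical γ subunits. Neither β subunit will be myristoylated, so that is matched too.

On the chip, a compound of about 360 Da binding a complex near 140 kDa gives at most about 13 response units per 5,000 captured. That is workable with our reference surface and DMSO correction, and modest differences in active fraction would change the plateau without changing the fitted affinity.

We'll take the intact trimer peaks straight from gel filtration, in the same buffer, and capture them at similar densities without enzymatic treatment. Because weak binding is a risk, our one precaution is to extend the titration into the tens of micromolar, solubility permitting, so both curves approach saturation. We can be reasonably sure that gives a fair comparison.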